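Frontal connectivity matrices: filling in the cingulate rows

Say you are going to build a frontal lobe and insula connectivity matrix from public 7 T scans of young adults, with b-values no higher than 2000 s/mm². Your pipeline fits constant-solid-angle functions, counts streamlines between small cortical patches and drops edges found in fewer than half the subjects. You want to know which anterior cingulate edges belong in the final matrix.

**Symptom to look for:** Cingulate edges to the insula and ventrolateral prefrontal cortex fall below your threshold, although macaque tracers show both.

**Cause:** Streamlines struggle to move laterally through the prevailing anterior–posterior orientations of deep frontal white matter.

**Fix:** If those edges are reliable, leave them alone. Otherwise, mask the deep frontal white matter around the coronal level of the cingulate sulcus tip, above the orbitofrontal cortex. Register subjects, matching orientations as well as voxels. Within the mask, in native space, set each amplitude to amplitude / SD, where SD is the across-subject standard deviation for that voxel and direction. Floor very small SDs, restore each voxel's total and rerun the same tracking. Both edges usually strengthen, as do dorsal anterior cingulate connections to dorsolateral prefrontal cortex.

**Other edges:** The division might only flatten the functions. Compare it with plain flattening, counting streamlines to both targets and a lateral one that tracers show is weakly connected. Adopt it if it is more selective, and try a sharper model if not. Without that comparison, correct only tracer-supported edges. Release the original matrix alongside the corrected one.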